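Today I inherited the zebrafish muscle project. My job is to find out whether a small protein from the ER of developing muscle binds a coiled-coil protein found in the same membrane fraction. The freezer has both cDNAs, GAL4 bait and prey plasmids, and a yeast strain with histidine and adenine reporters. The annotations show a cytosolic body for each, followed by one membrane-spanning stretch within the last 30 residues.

Both are tail-anchored. Trimming them for a nuclear assay feels natural, but I could be discarding the binding surface or whatever aligns the partners. Anchored fusions can still activate these reporters selectively. My primary baits and preys will therefore carry GAL4 on the N-terminus and run to the native stop. I'll pair them with each other and with matching helix-free versions, in both orientations, using empty vectors and an unrelated ER tail-anchored protein as negatives. Support for this comes mostly from plants, so the side-by-side deletions will be my check in fish proteins.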